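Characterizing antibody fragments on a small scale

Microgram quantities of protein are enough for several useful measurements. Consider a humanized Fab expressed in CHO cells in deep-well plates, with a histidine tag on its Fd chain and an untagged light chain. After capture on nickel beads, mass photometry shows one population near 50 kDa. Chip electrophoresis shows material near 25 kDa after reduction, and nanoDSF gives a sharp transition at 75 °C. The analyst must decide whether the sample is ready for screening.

These observations establish a stable, disulfide-linked dimer containing a tagged chain. They leave its partner unidentified. Although the chaperone BiP usually holds Fd inside the cell until light chain arrives, some humanized Fd chains are secreted as homodimers, even alongside Fab. These carry the tag and have Fab-like size and stability. Mass photometry cannot resolve the small mass difference, and the contaminant may be anything from negligible to a large share of the protein.

The deciding measurement is LC-MS of the unreduced sample. Add the chain masses for each possible pair (Fd–light, Fd–Fd and light–light), deduct 2 Da for every disulfide, account for modifications and look for each species. Reduction would destroy the pairing information.

For a mixture of only Fab and Fd dimer, the dimer's mole fraction is (R−1)/(R+1), where R is the calibrated molar Fd:light ratio of the resolved, reduced chains. Thus a ratio of 1.5 would mean 20% dimer. Such a sample would still bind antigen. The first remedy is to supply more light-chain plasmid, then repeat the mass and binding measurements.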